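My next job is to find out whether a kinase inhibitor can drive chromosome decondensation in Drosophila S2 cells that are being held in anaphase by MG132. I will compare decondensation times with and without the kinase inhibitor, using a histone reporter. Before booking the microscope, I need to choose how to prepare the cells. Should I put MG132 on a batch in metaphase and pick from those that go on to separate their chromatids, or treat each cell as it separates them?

My comparison only means something if the cells would have stayed in anaphase without the second drug. That points to treating the batch in metaphase. S2 cells at 25°C that receive 20 µM MG132 at onset leave mitosis anyway, so both my groups would decondense, and I could credit the kinase inhibitor with an exit that was already coming. Slow development of proteasome inhibition is the probable reason. I don't need to decide between poor uptake and a weak dose to plan around it.

I will try the complete early-dosing procedure before adjusting any of it. With the cells in drug-free medium at 25°C, I will mark plenty of metaphases for multipoint imaging. I will acquire the first round, which takes 5 minutes, and then bring MG132 to 20 µM. The cells to keep are those starting anaphase 30–60 minutes after that, which arrest for hours. Others will stall in metaphase, so I need many spare positions.

The first run will be a pilot with a vehicle dish and no kinase inhibitor. I will plot each cell's fate against the time between dosing and onset. If early entrants exit and later ones arrest, I have confirmed the lag and found my window. If all I get is metaphase arrest, I will try individual cells at onset, and use that timing only if it holds anaphase. If nothing arrests, I will check the stock and concentration.

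For an arrest, I want to see chromatids still separated and condensed well after vehicle cells have exited. Such cells often drift back to a metaphase-like state, so I must review whole movies and note each cell's state when the second drug arrives.

I will book long multipoint sessions, dose in metaphase, and give the kinase inhibitor or its solvent once the selected cells are visibly held.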